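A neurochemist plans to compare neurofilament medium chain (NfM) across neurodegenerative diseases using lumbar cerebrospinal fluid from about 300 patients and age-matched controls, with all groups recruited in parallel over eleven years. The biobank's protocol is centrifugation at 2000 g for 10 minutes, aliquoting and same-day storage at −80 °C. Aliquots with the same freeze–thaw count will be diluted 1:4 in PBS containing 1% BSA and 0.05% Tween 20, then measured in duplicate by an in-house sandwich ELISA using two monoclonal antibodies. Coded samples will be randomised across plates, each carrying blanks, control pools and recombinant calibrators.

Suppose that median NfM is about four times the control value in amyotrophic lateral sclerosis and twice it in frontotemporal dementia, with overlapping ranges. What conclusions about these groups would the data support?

The data would support the conclusion that cerebrospinal fluid NfM is raised in both diseases at group level, more so in amyotrophic lateral sclerosis, subject to the usual confidence intervals. This fits greater release from damaged axons. The overlapping ranges mean that NfM alone would not assign every individual to a diagnosis.

Could degradation or aggregation during handling produce the pattern? Controls would have to lose about three quarters of their NfM relative to one patient group and half relative to the other. Yet all samples share the same processing, same-day freezing and freeze–thaw count, and parallel recruitment gives the groups similar storage times at −80 °C. Any loss should therefore affect them alike, perhaps lowering absolute values or adding scatter, without creating twofold and fourfold differences.

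Age matching accounts for the normal rise in neurofilaments with age, while coding, randomisation and control pools keep plate variation from tracking diagnosis. The differences can reasonably be read as real differences between the groups.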